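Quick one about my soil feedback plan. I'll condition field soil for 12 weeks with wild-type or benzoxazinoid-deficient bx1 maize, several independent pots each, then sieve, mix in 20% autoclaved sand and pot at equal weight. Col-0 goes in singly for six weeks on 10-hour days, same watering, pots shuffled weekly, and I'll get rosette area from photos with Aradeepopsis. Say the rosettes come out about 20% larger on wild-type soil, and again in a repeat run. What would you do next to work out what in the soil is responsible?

Projected rosette area depends on leaf angle, shape and overlap as well as growth. For posture alone to explain a 20% gain, leaves would need a consistent change, roughly from 35 degrees above horizontal to flat. That would be conspicuous and is unlikely in one genotype under shared lighting with shuffled pots. Overlap tends to understate differences between large rosettes. Area is therefore a reasonable growth measure, and weighing shoots at the next harvest would confirm it cheaply.

The two maize genotypes could also leave different amounts of nutrients. This would be a real soil effect, but it matters when assigning a cause, particularly because sterilisation itself releases nutrients. Measuring available nitrogen and phosphorus and fertilising equally would address it. The other main candidates are an altered microbial community and residual benzoxazinoids or their breakdown products.

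The repeated result justifies moving on to mechanism. The next experiment should compare both soils untreated and sterilised, preferably by irradiation, keeping conditioning pots separate. Alongside this, a common sterile soil should receive about 5–10% live soil from either source, with sterilised inocula as controls. If the advantage disappears on sterilisation and transfers only with live inoculum, microbes are responsible, and community sequencing and isolate testing become worthwhile. If it survives sterilisation, chemistry is more likely, and nutrients and compounds such as MBOA and AMPO should be measured and added back. Supplying MBOA to bx1 pots during conditioning would then test whether benzoxazinoids initiate the effect.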